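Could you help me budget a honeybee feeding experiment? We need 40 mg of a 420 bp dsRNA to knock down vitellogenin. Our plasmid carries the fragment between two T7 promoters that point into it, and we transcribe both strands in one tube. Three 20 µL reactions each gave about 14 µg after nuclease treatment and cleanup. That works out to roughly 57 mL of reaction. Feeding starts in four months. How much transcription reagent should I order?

Yields like yours arise when polymerases enter the same DNA from opposite ends and probably obstruct each other. Outward-facing promoters, each with its own target copy, typically give three to seven times more dsRNA in vitro. You might need only 8–19 mL, so rebuild before ordering.

1. Assemble, from left to right, three leftward terminators (such as T7, rrnB T1, T7), the target, a leftward T7 promoter, a spacer of about 225 bp, a rightward T7 promoter, the target again, and three rightward terminators.
2. Keep the sense sequence on the top strand in both copies. Inverting one makes both promoters produce the same strand. Repeats can hinder synthesis, so assemble the halves separately if necessary, and verify that both survive cloning.
3. Linearize in the backbone, leaving the terminators attached.
4. Transcribe 250 fmol of template per 20 µL for two hours at 37°C, with your old template alongside.
5. Treat with DNase and RNase T1, then purify. Terminators leave uneven single-stranded tails, but once these are trimmed, you should have fewer apparent multimers than with run-off transcription.
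6. Calculate dsRNA (µg) as A260 × 46.5 × dilution factor × volume (mL). Measuring before trimming would count unpaired RNA too.
7. Estimate the full-length fraction on a native gel, excluding shorter duplexes and the slower bands that suggest multimers.
8. Multiply the yield per millilitre of reaction by that fraction. Divide 40 mg by the result to get your reaction volume, and add a margin for handling losses.

Base the order on that pilot. The expected gain rests on few targets and one set of conditions, the collision mechanism is inferred, and longer incubations might narrow the gap. If you plan to incubate longer, compare both templates at that time too.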